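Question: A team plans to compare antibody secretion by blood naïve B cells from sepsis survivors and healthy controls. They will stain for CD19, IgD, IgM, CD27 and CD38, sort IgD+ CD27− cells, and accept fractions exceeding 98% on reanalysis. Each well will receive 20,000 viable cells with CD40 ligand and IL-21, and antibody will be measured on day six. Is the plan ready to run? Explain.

Model answer: Low B cell counts in survivors might seem the main difficulty, but every well starts with the same number of viable cells.

The weakness is that the quality test uses the same evidence as the selection. It detects sorting errors, but approves any unwanted cell that truly bears the chosen markers. If such cells are more frequent in one group, their activity is attributed to that group's target cells.

Some memory B cells are IgD+ CD27−, and memory cells generally become antibody secretors more readily. An excess in survivors would suggest overactive naïve cells, while a deficit would suggest impaired ones.

Contamination is possible rather than certain. Gating computationally on CITE-seq data, where surface proteins are read by sequencing, can give about 30% non-naïve cells (including memory cells), with variation by disease. Fluorescence-sorted cells appear about 95% unmutated in healthy adults, although evidence is limited. The difference remains unexplained, and other laboratories obtain mixed results.

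The plan therefore needs an independent check. The team should sequence receptors from every donor's fraction before culture, expecting essentially unmutated IgM/IgD. They must count mutations per sequence, because isotype misses unswitched memory and light mutation alone does not prove memory identity. Group differences in contamination should enter a sensitivity analysis. Extra CD20, CD21 and CD24 gates should be considered only once contamination is shown, since they lower recovery, lack testing in physical sorts and do not abolish the disease confounding.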